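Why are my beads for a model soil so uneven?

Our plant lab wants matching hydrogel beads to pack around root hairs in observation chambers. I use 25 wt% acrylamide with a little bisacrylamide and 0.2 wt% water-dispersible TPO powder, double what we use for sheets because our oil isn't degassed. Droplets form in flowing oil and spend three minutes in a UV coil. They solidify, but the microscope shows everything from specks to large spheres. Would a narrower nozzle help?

Check the powder's composition before changing hardware. Such products can be 95% surfactant, and even 0.1 wt% may lower interfacial tension enough to replace dripping with jetting. Sheets give no sign of this, and doubling the dose pushes you further in that direction.

Make a tenfold dilution series and use photorheology to select the smallest dose that reliably sets. If you can't, try 0.001 wt% powder: put 10 mg in 10 g of water, then use 10 mg of that stock per gram of monomer mixture.

Keep your monomer concentrated and lengthen the illumination to about 20 minutes, allowing at least ten times the sheet's gel time. Lit volume divided by combined flow gives that time, so you need nearly seven times your present coil at unchanged flows.

Once dripping is steady, measure around 100 beads in oil, looking for a coefficient of variation below 10%. These starting values come from N-acryloyl glycine and may not transfer to acrylamide, so verify conversion by FTIR and wash the beads well before they touch roots. Raise the initiator only if extra exposure fails.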